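A sample goes on reacting until something stops it.

Respiratory syncytial virus carries a surface protein that spontaneously and irreversibly changes shape. Within a few refrigerated days, most of the original form can be gone. Suitable fixation preserves it, but only if applied while the material is fresh.

Likewise, during weeks of crystallisation in wet ethanol, a normally sturdy trifluoromethyl group can become a carboxylic acid, although the evidence is thin. Both analysts end up examining what the wait produced.

Exercise.

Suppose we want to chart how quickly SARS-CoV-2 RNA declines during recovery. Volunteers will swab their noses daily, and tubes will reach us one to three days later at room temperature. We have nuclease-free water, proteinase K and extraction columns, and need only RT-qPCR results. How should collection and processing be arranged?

Solution. Here too, reactive ingredients wait together, so the starting material may dwindle. Viral RNA corresponds to the original protein or compound, and nasal RNases probably drive its loss. Slow deliveries could then pass for early clearance.

Protection should therefore begin at collection, with proteinase K already in the water. Although one might expect otherwise, the dilute enzyme keeps at room temperature without additives. Issue 1 mL at 0.4 mg/mL, replacing unused tubes fortnightly. On limited evidence, viral RNA holds in this mixture for three days. Within that time, heat the unopened tubes for 30 minutes at 37°C and 30 minutes at 75°C, then extract, treating them as infectious until inactivation is validated.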